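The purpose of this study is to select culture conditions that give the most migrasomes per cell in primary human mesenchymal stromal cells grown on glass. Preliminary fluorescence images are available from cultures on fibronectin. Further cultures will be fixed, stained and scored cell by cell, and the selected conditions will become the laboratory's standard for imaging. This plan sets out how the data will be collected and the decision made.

A hasty analysis would name the best fibronectin condition as the best condition overall, assuming that migrasomes require migration. These cells also form them when their borders recede without any travel. Testing only migration-promoting surfaces, or searching only behind cells, would neglect that production.

1. Poly-L-lysine will be the lead candidate and fibronectin the comparator, both at 5 µg/cm². We expect poly-L-lysine to yield more, probably because fibres adhere more securely. Coating solutions will follow the formula µg/mL = 5 × wetted area (cm²) ÷ volume (mL).
2. Cells from passages 3–5 will grow in low-glucose DMEM containing 10% fetal calf serum, at a density that keeps neighbouring networks apart.
3. Cultures will receive paraformaldehyde at about 24 hours, followed by fluorescent wheat germ agglutinin. We will not extend incubation, because attached counts can decline over subsequent days. A subset will be checked for TSPAN4, as the general membrane stain cannot establish identity.
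4. Images will enclose every side of each cell. Scorers will examine fibre lengths, branch points and ends, accepting both early triangular and mature rounded migrasomes. Detached migrasomes will have their own tally.
5. The primary outcome will be migrasomes per cell, from more than 50 cells per coating in each replicate. The proportions bearing fibres and bearing migrasomes will be separate secondary outcomes, each based on more than 150 cells.
6. We will compare medians within each of three independent experiments and select a coating if it leads in all three. Otherwise, we will report the ranking as unresolved.

The expected advantage has a slender evidence base in bone marrow cells, so we will estimate its size ourselves. Fixed images will not distinguish increased formation from better retention. Any later work that needs migration trails or a physiological matrix will use fibronectin or laminin-411, regardless of which surface yields most.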